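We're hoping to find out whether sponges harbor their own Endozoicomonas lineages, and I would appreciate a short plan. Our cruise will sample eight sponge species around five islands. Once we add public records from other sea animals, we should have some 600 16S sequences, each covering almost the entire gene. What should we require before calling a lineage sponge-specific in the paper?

Require it to appear in likelihood, parsimony and Bayesian trees alike. Any two will disagree on about two-thirds of their splits, so one alone is misleading, although several host-specific clades survive all three.

Since these genomes can contain divergent 16S copies, first keep only the dominant type. That precaution has no proven benefit, and the disagreement remains. Realign, infer the three trees, and collapse every clade they don't all share. In this strict consensus, call a clade sponge-specific only if its members all come from sponges, across several species and islands. List collapsed candidates as unresolved.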